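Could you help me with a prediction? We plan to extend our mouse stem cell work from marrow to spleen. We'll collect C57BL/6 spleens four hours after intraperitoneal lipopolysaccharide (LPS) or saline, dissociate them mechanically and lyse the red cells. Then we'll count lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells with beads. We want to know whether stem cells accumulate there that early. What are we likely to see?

Before predicting a number, I'd ask whether your cells will still be recognisable after treatment. Stress can remove the feature by which a cell is found, and the analysis then treats it as absent. Cultures given a high dose of the inhibitor FDI-6 are a good example. Many cells no longer show a nucleus with a DNA stain, for reasons nobody has established, and automated counting passes over them.

In your panel I'd distrust CD201. Marrow stem cells turn it down markedly within four hours of LPS, while their conventionally gated numbers appear unchanged. I can only suspect that splenic cells do likewise, but if so, your treated counts will run low. A real influx could look like no change, and no change like depletion.

Add Sca-1 and count live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells per spleen. Report CD201 separately inside that gate, against a fluorescence-minus-one control. Since the gate's stability rests on thin evidence from marrow, pilot it at zero, four and 24 hours, with femurs alongside. If Sca-1 brightens and totals change, compare counts with and without it to look for contaminating progenitors. If my suspicion is right, the CD201⁺ share should dip at four hours and rebound by 24.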